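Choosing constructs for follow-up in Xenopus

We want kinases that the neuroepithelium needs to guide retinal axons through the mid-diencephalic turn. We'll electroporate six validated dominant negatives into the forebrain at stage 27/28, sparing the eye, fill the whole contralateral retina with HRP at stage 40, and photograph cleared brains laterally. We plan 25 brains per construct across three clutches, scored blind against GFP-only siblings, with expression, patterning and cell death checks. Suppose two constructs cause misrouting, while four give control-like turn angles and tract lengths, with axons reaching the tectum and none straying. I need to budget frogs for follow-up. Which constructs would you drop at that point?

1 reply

It depends on how large a defect could hide behind those four normal results. Timing seems unlikely to conceal much. Axons negotiate the turn roughly half a day after stage 27/28, while expression begins within several hours, so most should meet tissue already making the construct. A long-lived cue could outlast the inhibition, but that is a limit of the screen that more frogs won't fix. Nor is sample size worrying, since 25 brains per group should reveal a shift of about 0.8 standard deviations.

Mosaic expression matters more. Your expression checks will identify brains where the turn was missed, but even a good electroporation leaves normal cells among the affected ones. You should therefore expect some axons to navigate correctly even when the kinase is required, which raises the question of what the others would look like.

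If they stray, you will see them against unstained brain. If they stop at the turn, a plausible response to losing a guidance or growth signal, they remain inside the bundle. A whole-retina fill superimposes hundreds of axons, so stalled tips are buried among passing fibres. Suppose half stop there. The remaining half still give a normal angle, a full tract length and arrival at the tectum, with nothing straying. A substantial failure at exactly your site of interest would pass every criterion you listed, although the tract would probably be thinner or paler beyond the bend.

I would drop none of the four on those scores alone. First, use the same photographs to measure tract width and unsaturated staining just after the turn relative to just before it, blind and against siblings. The ratio largely cancels differences in filling and costs no animals. Budget now for the two misrouting constructs, with a reserve for one or two more, then drop those whose ratios match controls. They may all prove negative, but I am confident that angle and length cannot establish that.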